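A mutant receptor that brings down nearly as much FGF1 as the normal receptor seems to bind this growth factor well. That reading can be wrong, because FGF1 can adhere to the agarose beads carrying the receptor. Why it does so is unknown, but the consequence is general: background held by a support makes poor binders resemble good ones.

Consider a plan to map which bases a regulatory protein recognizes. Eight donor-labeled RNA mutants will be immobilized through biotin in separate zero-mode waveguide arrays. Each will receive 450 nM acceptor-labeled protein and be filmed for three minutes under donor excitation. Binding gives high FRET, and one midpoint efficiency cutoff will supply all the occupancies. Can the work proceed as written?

This comparison also takes place on a solid that can capture the detected partner through many weak contacts. The RNAs stand where the receptors stood, and the waveguide surface replaces the agarose. A mutant that has lost binding could still appear occupied, and an essential base would be judged dispensable.

The scoring should change first. Protein adhering to a waveguide contributes acceptor signal even when only the donor is excited, and so raises apparent efficiency. Only binding to the RNA also lowers the donor, a distinction that a pull-down cannot offer. To use it, calculate A × (D − D0)², where A and D are corrected acceptor and donor intensities and D0 is the median of that molecule's upper donor plateau. Omit donor blinks and bleaching, which would mimic the drop. Replace the shared cutoff with one threshold per trace, placed between the near-zero baseline and clear events, and overlay the assignments on both channels to confirm that acceptor-only excursions remain unbound.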